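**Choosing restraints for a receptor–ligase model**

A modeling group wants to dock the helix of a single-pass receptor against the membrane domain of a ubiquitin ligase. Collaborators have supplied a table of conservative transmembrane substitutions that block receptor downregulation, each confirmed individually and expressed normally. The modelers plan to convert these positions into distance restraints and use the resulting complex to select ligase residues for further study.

Obtain a whole-segment replacement result before assigning any restraints. Even conservative substitutions can block downregulation by interference, so docking to those positions may manufacture an interface.

Have the collaborators substitute length-matched polyvaline for the hydrophobic core, sparing its anchors, adjoining regions and cytoplasmic lysines. Provided surface expression is comparable, downregulation like that of wild type shows that the replaced side chains are not required and cannot justify restraints. Resistance supports sequence dependence, particularly if another ligase still works, but any modeled contact remains a hypothesis.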